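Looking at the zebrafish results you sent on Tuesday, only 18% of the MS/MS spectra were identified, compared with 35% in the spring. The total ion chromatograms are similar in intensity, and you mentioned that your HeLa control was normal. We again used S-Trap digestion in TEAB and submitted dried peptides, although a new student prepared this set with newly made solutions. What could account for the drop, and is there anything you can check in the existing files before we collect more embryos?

Our best bet is that the peptides are there, but a preparation change has left many in a form the search wasn't looking for. The normal HeLa control argues against the instrument. Please hold off on collecting embryos, because an open search of both datasets, using FragPipe with the same database, should separate most of these possibilities.

1. The new solutions may have introduced a modification. Failed alkylation leaves cysteine peptides 57.021 Da lighter than expected, although that alone is unlikely to halve identifications. Overalkylation adds 57.021 Da elsewhere, aldehydes in solvents can add 26.016 or 12.000 Da, and any urea can add 43.006 Da. The fix is fresh reagents, including commercial TEAB, with alkylation for 30 minutes in the dark. Even fresh TEAB may carry acetaldehyde from its triethylamine, adding 26.016 Da to N-termini, though probably too little to explain this drop. If that shift is common, try digesting in ammonium bicarbonate.
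2. Digestion may have been incomplete. We would see more missed cleavages and higher charge states than in spring. Check that the digestion buffer is 50 mM and near pH 8, and use fresh trypsin at about 1:10.
3. Detergent or polymer may be supplying much of the signal. We would look for ladders spaced by 44.026 Da and many singly charged ions. Remake the solutions in detergent-free glassware and complete all the S-Trap washes. Cation exchange cleanup may rescue leftover peptides.
4. The samples may contain more yolk, which would show as a larger share of vitellogenin signal. In that case, compare embryo stage and deyolking with the spring set.

We will also compare absolute spectrum and peptide counts, since acquiring more weak spectra lowers the percentage without losing identifications. If one modification dominates, including it in the search may recover much of the data, though quantification would need caution.

Please keep the current solutions and send us the student's actual recipes, including pH readings. If the files are inconclusive, split some spare lysate or a protein standard between those solutions and independently made ones, which will test the reagents without costing any embryos.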